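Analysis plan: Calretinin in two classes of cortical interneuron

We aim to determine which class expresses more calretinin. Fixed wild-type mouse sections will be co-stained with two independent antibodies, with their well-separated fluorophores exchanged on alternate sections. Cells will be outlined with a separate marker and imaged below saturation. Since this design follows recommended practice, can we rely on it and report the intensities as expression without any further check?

A hasty report would mistake double labeling for agreement about brightness. Parvalbumin stains in reporter mouse retina can share positive cells yet rank them differently, and our design only tests that risk for calretinin if we compare the stains ourselves. We will therefore calculate the background-subtracted ratio between classes separately for each antibody and dye assignment, without pooling. Agreement supports an expression difference, though a bias common to both stains would go undetected. We will claim that difference if all four ratios agree on it, and otherwise report labeling intensity for each named setup.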